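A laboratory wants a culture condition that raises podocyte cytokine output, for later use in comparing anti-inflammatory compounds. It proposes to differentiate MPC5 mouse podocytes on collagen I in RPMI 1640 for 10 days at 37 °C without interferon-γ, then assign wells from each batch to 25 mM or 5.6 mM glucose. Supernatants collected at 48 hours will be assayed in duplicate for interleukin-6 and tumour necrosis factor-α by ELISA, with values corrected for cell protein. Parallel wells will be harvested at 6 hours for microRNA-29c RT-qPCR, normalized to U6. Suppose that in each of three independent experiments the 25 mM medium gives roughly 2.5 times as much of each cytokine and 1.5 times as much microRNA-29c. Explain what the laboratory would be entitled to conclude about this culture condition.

The laboratory can conclude that 25 mM glucose medium reproducibly raises interleukin-6 and tumour necrosis factor-α output about 2.5-fold at 48 hours, making it a suitable condition for comparing anti-inflammatory compounds. It also raises microRNA-29c about 1.5-fold at 6 hours, although this does not show that the microRNA drives the cytokines.

The comparison uses wells from the same batches, corrects for cell protein and holds across three independent experiments. The extra glucose adds roughly 19 mOsm/L, about 7%, which might contribute to the response. That would matter for a claim about glucose metabolism, but the aim here is a medium that raises cytokine output, and it does so by either route.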